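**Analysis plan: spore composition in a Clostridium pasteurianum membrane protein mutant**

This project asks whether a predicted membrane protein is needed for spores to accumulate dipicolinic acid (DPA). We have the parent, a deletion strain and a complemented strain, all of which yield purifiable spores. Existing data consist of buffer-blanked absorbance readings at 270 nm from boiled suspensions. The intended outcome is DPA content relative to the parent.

**Rationale.** The conventional analysis compares boiled A270 values directly, which assumes that all strains shed equal amounts of other UV-absorbing material. A mutant almost devoid of DPA can absorb strongly before heating and so appear normal. The existing readings therefore cannot decide the question.

**Paired sampling.** Each strain will contribute three independent preparations, with spores per OD600 unit checked by counting. Every preparation will supply its own unboiled control, because background differs even within a strain. Two 1 ml aliquots, each containing about 2 × 10^7 spores, will spend one hour either boiling or at 37°C before centrifugation. We will tabulate both supernatant readings alongside ΔA270, defined as boiled minus unboiled.

**Primary measurement.** Both supernatants will be assayed by terbium fluorescence. We will combine 10 µl with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, and read after 15 minutes (excitation 270 nm, emission 545 nm). Terbium-dependent signal will be converted to concentration within the linear range of standards in matching buffer. Phosphate will be avoided because it can lower the signal.

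DPA per spore = (boiled concentration − unboiled concentration) × extract volume / number of spores.

Strain means will then be expressed as fractions of the parent mean.

**Interpretation.** Fluorescence will overrule absorbance wherever a DPA spike is recovered from the extract. High unboiled A270 without terbium signal will indicate interference, whereas substantial unboiled terbium signal will suggest leakage or premature germination.

**Supporting tests.** Before excluding a defect, we will examine wet heat survival, buoyant density and the OD600 decline during germination, all of which DPA loss can reduce. A deficient strain will be sporulated again with 100 µg/ml DPA. Restoration would implicate synthesis, and its absence would suggest an uptake defect without proving one.

**Uncertainty.** Evidence for high background is confined to DPA-less Clostridium difficile. Our controls will establish whether it occurs in these strains.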